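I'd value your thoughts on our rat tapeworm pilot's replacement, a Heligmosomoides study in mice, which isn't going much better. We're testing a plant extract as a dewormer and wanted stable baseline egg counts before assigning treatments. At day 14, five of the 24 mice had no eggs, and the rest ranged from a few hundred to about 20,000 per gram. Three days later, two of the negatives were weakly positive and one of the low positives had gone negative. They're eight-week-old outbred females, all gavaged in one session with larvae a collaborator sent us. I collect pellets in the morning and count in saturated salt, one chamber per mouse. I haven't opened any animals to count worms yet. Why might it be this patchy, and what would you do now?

My best bet is an uneven dose of live larvae. They settle quickly in both tube and syringe, so one session can deliver very different doses, especially if the stock has deteriorated. The mice switching between positive and negative are probably near your detection limit, often 50 to 100 eggs per gram or worse with one chamber. Outbred hosts add further spread.

1. Plot counts against gavage order and cage, and check leftover larvae for motility. A trend with order suggests settling.
2. Recount on three days around days 21 to 25, using fresh, weighed pellets and two chambers. Mix immediately before loading, since eggs rise quickly in salt.
3. Count adults in the small intestines of two negative, two low and two high shedders. This is the quickest discriminator: few worms means poor dosing or establishment, while plenty of both sexes points to egg output or counting.
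4. If enough mice stay positive, randomize them in blocks by mean egg count, including vehicle and pyrantel groups. Make worm burden your primary endpoint, because an extract might only suppress laying.
5. Otherwise, restart with fresh larvae, giving about 200 motile L3 in 0.2 mL. Resuspend before drawing each dose, and count mock doses through the needle at the start and end. C57BL/6 mice hold a steady chronic infection if variability persists.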